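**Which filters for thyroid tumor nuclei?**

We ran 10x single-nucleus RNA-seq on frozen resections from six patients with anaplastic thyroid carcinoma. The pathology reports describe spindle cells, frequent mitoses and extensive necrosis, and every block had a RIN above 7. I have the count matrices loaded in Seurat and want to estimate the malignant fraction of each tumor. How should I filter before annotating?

**Best answer**

Apply normal count floors, but set the mitochondrial ceiling near 50% of UMIs. Tissue dying inside the patient can yield mitochondria-rich nuclear profiles, so the customary 5% could delete most of a sample, including much of its malignant compartment.

Cluster the survivors, then subcluster any high-mitochondrial group and examine lineage markers, proliferation and inferred copy number. Stain adjacent sections for cleaved caspase-3 to confirm that death preceded isolation. Keep supported populations and drop low-complexity clusters lacking a lineage. The ceiling rests on limited evidence, so report malignant fractions with and without these nuclei.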